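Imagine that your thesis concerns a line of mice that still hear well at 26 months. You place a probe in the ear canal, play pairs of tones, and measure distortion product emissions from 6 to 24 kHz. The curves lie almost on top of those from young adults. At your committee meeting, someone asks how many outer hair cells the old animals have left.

Count the cells at every place you intend to describe, especially toward the apex, where loss can start. Label whole mounts with phalloidin and myosin VI antibody, count outer hair cells per 100 micrometers, and express old density as a percentage of the young mean for that place and strain. Why bother? Emissions can look youthful with half to three quarters of the local cells gone, perhaps because survivors or basal cells carry the response. That range rests on narrow evidence, so let your own tissue answer the committee.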